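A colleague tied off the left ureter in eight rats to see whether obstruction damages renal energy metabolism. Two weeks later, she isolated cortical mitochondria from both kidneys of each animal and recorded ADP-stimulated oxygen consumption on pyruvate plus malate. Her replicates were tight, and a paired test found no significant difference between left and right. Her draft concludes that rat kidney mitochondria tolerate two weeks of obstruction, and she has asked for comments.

The conclusion assumes that the right kidney stayed healthy. That kidney spent two weeks doing extra filtration and receiving the injured animal's circulating signals. If both sides declined, subtracting one from the other erased the shared loss, however tight the replicates. Substantial contralateral impairment can occur in mice by this stage, although rats need their own check.

For now, the draft should say: "No difference was detected between kidneys, and this design cannot distinguish no effect from a bilateral effect."

To settle the matter, she needs a new cohort with concurrent sham-operated rats. She should process sham, contralateral and obstructed kidneys together at equal protein concentration. She should also test succinate plus rotenone, because respiration on pyruvate can look normal while respiration on succinate is impaired.

For each substrate, obstructed minus sham estimates the effect of obstruction, contralateral minus sham tests her original control, and the paired contrast measures asymmetry. All three need confidence intervals. She can call the right kidney normal only if its interval against sham excludes a meaningful difference.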